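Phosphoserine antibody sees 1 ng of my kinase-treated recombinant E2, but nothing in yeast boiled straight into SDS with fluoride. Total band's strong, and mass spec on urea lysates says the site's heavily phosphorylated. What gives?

My best bet is the hot SDS extraction, which can erase a phospho signal while sparing the total band, even with fluoride. Most phosphoserines tolerate boiling, so test it. Split one culture, boil one pellet as usual and bead-beat another in 8 M urea. Add sample buffer to the urea lysate and leave it unheated.

Spinning and washing yeast can also change phosphorylation quickly, and fluoride only inhibits some phosphatases. To cover this, add TCA directly to a third portion to 10 to 20%, chill, pellet and bead-beat in 20% TCA. Wash the precipitate with cold acetone and dissolve in unheated sample buffer, adding Tris base if it turns yellow.

Next, a neighbouring modification could block the antibody in cells while being absent from your recombinant protein. Check the spectra for doubly modified peptides and confident localisation to your serine.

Finally, you may have less phosphoprotein than you think. Abundant phosphopeptide spectra don't establish occupancy, and a strong total band can be under 1 ng. Quantify it against a recombinant dilution series.

To separate these, blot all three preps for phospho and total E2, alongside 1 ng of standard alone and spiked into finished SDS lysate. Both standards bypass extraction, so neither reveals losses there. Match the mass spec growth conditions. Signal in urea or TCA implicates your prep, so switch. A weakened spike means lysate is interfering, so immunoprecipitate from diluted, unheated bead lysate. If only the standards show, suspect abundance or masking, and enrich the E2 the same way to distinguish them.

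If it stays blank, use Phos-tag with your total antibody, including phosphatase-treated and serine-to-alanine controls.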